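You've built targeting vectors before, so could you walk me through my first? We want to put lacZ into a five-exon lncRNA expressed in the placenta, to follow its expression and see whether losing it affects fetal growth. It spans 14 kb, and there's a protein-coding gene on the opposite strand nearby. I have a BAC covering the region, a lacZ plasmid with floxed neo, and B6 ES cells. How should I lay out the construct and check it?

I'd insert lacZ with a strong polyA signal in exon 2, keeping exon 1 and the first intron. Map both start sites first, as the neighbor may share the promoter. Exon 1 replacements often work, but can knock out the RNA yet fail to report, possibly through lost regulatory or splicing elements. Leave the rest intact, since deleting 14 kb could remove the neighbor's regulatory elements. The retained RNA might still function, so for a surer null, also build a fuller deletion and compare phenotypes.

The order is 5' arm, lacZ with its own Kozak and ATG, polyA, floxed neo and 3' arm, with DTA outside for negative selection. Arms of about 5 and 3 kb work well, ideally from a B6 BAC. Retrieve the region by gap repair, recombineer in the cassette, and sequence lacZ, the junctions and both loxP sites. Plan a unique linearization site and test your Southern probes before building.

Electroporate about 25 micrograms of linear vector, select in roughly 200 micrograms/ml G418 and pick 200 to 300 colonies. Screen by PCR across the short arm, confirm both ends with external Southern probes and single integration with a neo probe, then karyotype and inject two or three clones.

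Remove neo with Cre before phenotyping, as its promoter can disturb nearby genes. Check placental RNA for loss of downstream exons and normal expression of the neighbor. If readthrough persists, consider deleting exons 2 to 5, or a small promoter deletion if it isn't shared. Validate staining in about five het placentas against in situ hybridization in stage-matched wild types.

Finally, cross hets to wild types in both directions and weigh fetuses and placentas. If the gene is imprinted, both staining and growth will depend on the transmitting parent.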